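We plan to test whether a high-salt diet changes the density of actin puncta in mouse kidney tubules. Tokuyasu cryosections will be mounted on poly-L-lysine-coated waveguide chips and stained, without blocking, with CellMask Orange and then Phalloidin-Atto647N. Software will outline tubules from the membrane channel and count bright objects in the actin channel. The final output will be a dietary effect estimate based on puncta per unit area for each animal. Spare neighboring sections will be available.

The counts must be validated before diets are compared. This stain combination can produce dense bright spots on the chip surface, by an unknown mechanism, and the software could score them as puncta. Phalloidin alone does not give them. Changing to Atto565 phalloidin is no remedy, and the evidence is qualitative, so no correction factor is available.

Neighboring sections in separate wells will receive phalloidin only, CellMask only or both. We will record all channels with identical settings, at low and high magnification, over tissue and bare surface. Spots in a single-stain well will be investigated as aggregation, sticking or bleed-through of that stain.

If spots are absent, the planned analysis will proceed. If they require both stains and lie only off tissue, we will mask them. If they overlap tissue, we will not filter them out, since real puncta could be lost too. We will instead try adjacent sections on separate chips, using the membrane images only for coarse anatomy.

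In that event, or if the check cannot be completed, the dietary effect will be estimated solely from sections without CellMask.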